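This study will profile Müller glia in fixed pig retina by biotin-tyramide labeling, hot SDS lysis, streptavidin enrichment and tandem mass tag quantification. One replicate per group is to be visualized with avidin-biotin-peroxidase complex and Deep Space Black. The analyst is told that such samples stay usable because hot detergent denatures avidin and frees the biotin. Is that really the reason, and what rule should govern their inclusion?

That explanation is possible but unproven, so inclusion will depend on measurement. Stained mouse brain can yield profiles resembling unstained tissue, which justifies testing retina before discarding replicates.

We will divide one biotinylated retinal batch, giving at least two aliquots both staining reagents and two neither. After identical lysis, we will measure protein yield, capture equal inputs and compare released peptide amounts, then profiles. Consistent losses or shifts will restrict staining to spare sections. If recovery and profiles agree within replicate scatter, the stained replicates will enter the analysis.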